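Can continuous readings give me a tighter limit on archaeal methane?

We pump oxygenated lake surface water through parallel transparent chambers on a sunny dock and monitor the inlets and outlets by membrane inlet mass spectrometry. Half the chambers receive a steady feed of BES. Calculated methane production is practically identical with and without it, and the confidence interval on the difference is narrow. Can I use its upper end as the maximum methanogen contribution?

No. BES can stimulate methane production in sunlit, oxygenated water, sometimes many-fold, whatever instrument you use. Your interval describes eM − S, the methanogenesis blocked minus the extra production induced elsewhere. These could cancel even with complete inhibition, so precision cannot bound the methanogen contribution.

Whether they do cancel needs checking. Sample the chambers, especially untreated ones, before and after a run for mcrA and methanogen 16S rRNA genes and transcripts. Their absence in sensitive assays supports a minor role. Without such evidence, report only that BES had no detectable net effect.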